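A dash of galactose can make a bacterial mutant behave as though its missing metabolic gene were back, probably by offering a route around the defect. That is awkward when galactose is also the trigger for a replacement gene. Compare cultures with and without sugar, and the gene takes undeserved credit.

A second surprise awaits those who measure tagged cargo in protein-delivery particles with a light-producing enzyme. Particles without the tag can also yield light, perhaps by weakly stimulating that enzyme, and plain buffer gives no warning. In both fields, the apparatus that presents the test item has an effect that the blank leaves out.

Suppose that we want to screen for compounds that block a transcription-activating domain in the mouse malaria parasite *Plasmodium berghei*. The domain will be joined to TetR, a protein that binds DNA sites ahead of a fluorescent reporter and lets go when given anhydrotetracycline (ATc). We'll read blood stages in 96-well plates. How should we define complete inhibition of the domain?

ATc looks like the natural standard, but it removes the apparatus together with the test item, and so counts both their effects. Like the sugar or the particle, TetR is needed to present the domain, and it would remain after a perfect inhibitor had acted. Any fluorescence it sustains would make that inhibitor look partial. The screen might even have no domain activity to inhibit.

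In *P. berghei*, TetR really can drive such a reporter alone, by an unknown mechanism. A bacteriologist can change inducers, but here the practical course is to measure the background. Build fusion and TetR-only lines as single copies, matching locus, promoters, reporter and protein level. Confirm in independent experiments that the fusion is significantly brighter without ATc. That excess is the domain's activity, so set complete inhibition at the TetR-only level.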